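A spot on a silica plate sits exactly level with the auxin standard. You might announce that your Trichoderma fungus makes this plant hormone. But another metabolite can travel just as far, betrayed by its different colour after staining. Distance travelled is one property, and different things can share it.

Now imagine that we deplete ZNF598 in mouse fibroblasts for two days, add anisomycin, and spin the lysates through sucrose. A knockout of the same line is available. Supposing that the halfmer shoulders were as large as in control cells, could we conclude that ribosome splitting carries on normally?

Again we would be naming something by how far it moved, and crediting all its neighbours to that name. Our spot is the shoulder, and our auxin is the 40S left on a message after splitting. The impostor might be a stalled initiation complex, although that is unproven. We could wrongly declare ZNF598 dispensable.

In human neuroblastoma cells, anisomycin makes halfmers even after ZNF598 deletion. What deletion suppresses is the flow of polysomes into 60S and 80S alike. In mouse cells this is a suspicion, so profile control, depleted and knockout cultures, with and without drug. If it holds, the knockout should retain halfmers while showing smaller changes in those three fractions. Then judge depletion by polysomes, 60S and 80S together, and report halfmers on their own.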